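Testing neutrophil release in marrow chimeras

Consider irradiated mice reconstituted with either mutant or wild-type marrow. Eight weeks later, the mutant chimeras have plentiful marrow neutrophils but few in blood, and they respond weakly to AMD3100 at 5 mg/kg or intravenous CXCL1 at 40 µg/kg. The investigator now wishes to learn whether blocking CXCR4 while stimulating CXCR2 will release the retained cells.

Two individually tolerated drugs are commonly injected together, but this pair at these doses can be swiftly lethal, even in wild-type controls. The default should therefore be AMD3100 first, followed after 20 minutes by intravenous CXCL1, a schedule without apparent ill effects.

The lethality is poorly documented, unexplained and not consistent between laboratories. Investigators should confirm their own schedule in a few chimeras, fixing humane endpoints in advance and observing continuously after the second injection. Any distress calls for a halt and a review of dose, route and timing.

Comparison groups receive vehicle in place of each omitted drug. Blood is sampled before treatment and at each of the first three hours after CXCL1. Fold mobilization equals the absolute neutrophil count divided by the same animal's baseline.

Normal marrow gives a nearly additive response of about 10- to 14-fold, at most roughly double that to one agent. Marrow with excessive retention may give around 40-fold, but a low starting count inflates this ratio, so absolute counts must accompany it.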